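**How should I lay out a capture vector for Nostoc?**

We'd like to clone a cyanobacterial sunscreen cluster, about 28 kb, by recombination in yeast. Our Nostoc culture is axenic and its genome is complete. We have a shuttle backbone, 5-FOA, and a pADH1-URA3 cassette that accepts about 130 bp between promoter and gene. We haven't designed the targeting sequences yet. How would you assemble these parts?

**Best answer**

DNA from companion bacteria often worries people, but an axenic culture removes that problem. Be careful with the insertion limit, though. A restriction on one position easily becomes a restriction on the whole design, weakening a component that could have gone elsewhere.

Putting your homology in that gap means hooks of about 50 bp. These can fail on Streptomyces clusters, probably by recombining poorly, and I'd suspect that they could leave you without a Nostoc clone too.

Instead, flank the whole cassette with 1 kb arms from the cluster boundaries, in their native order and orientation. Linearize at a unique site between promoter and URA3. Simple rejoining restores sensitivity to 5-FOA, while double recombination discards the cassette. The supporting evidence is limited and comes from Streptomyces, so do a trial on 1 mg/ml 5-FOA with backbone selection, and test colonies for both ends and the middle.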